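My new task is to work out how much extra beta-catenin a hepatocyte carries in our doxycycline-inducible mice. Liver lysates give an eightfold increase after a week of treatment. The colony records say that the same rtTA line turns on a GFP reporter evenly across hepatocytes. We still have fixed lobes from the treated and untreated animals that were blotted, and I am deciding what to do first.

Those lobes should be stained for beta-catenin first. Uniform GFP cannot promise that a differently degraded protein builds up everywhere, and lysate hides which cells contributed. I'll identify hepatocytes independently of that signal, using a nuclear counterstain, and score the proportion f exceeding a cutoff from untreated livers. A shared shift would support roughly eightfold. With an unchanged subset, responders instead average 1 + 7/f, or fifteenfold if half respond. That assumes similar sizes and baselines, and other liver cells in the lysate would pull it low. Only measuring will show whether our line needs this correction.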